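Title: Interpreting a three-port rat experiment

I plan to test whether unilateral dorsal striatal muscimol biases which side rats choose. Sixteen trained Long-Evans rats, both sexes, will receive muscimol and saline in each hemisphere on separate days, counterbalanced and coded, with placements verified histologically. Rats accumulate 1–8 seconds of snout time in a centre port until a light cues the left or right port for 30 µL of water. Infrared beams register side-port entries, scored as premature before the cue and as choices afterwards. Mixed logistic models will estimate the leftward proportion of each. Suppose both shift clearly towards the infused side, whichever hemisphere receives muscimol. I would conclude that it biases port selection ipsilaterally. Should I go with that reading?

Several things could shift the leftward proportion without a lateralised drug effect. A rat might have a preferred side, one beam might be more sensitive, or one spout might deliver more water. Each would favour a fixed port, however, whereas the supposed shift reverses with the infused hemisphere. Saline in each hemisphere accounts for cannula damage and infusion, and general sedation or reduced thirst would not by itself give a direction that follows the infusion.

A failure to see the contralateral light is a more specific alternative, since it could shift cued choices while leaving side preference intact. Premature entries occur before the light appears, so their shift in the same direction makes cue detection insufficient as the sole explanation. Muscimol might also impair waiting and move responses from the cued category into the premature one. Yet merely reclassifying ipsilateral responses would enrich one category at the expense of the other, and here both move together.

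The beams cannot reveal how the bias arises. Rats might turn more readily towards the infused side, struggle to initiate contralateral movements, attend less to contralateral space or value that action less. These possibilities would undermine a claim about decision-making independent of movement, but each is a route to biased port selection, which is all that is claimed. Likewise, a proportion can rise through fewer contralateral entries without more ipsilateral ones, and that still constitutes a relative bias. Muscimol can spread beyond the cannula tip, but the dorsal striatum is a large target, placements are verified, and no finer localisation is proposed.

The reading should be adopted as stated. If both measures shift clearly towards the infused side in both hemispheres, there is good reason for confidence that unilateral dorsal striatal muscimol biases port selection ipsilaterally in this task, and the risk of that conclusion misleading is low.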